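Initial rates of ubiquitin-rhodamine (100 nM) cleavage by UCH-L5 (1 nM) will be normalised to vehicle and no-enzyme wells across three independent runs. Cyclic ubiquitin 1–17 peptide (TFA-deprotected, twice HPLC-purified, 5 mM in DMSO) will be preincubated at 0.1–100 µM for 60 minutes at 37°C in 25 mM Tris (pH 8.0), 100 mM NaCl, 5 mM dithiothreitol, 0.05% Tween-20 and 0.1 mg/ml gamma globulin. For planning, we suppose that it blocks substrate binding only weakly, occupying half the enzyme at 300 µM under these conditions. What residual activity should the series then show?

The starting point is the fraction of enzyme left free. The peptide greatly exceeds the 1 nM enzyme throughout the series, so depletion is negligible. Substrate at 100 nM is well below the micromolar Km expected for UCH-L5 alone and should barely displace it. Residual activity is therefore approximately 1/(1 + [peptide]/300 µM).

One possible distortion comes from the solvent. Reaching 100 µM from a 5 mM stock introduces 2% DMSO. This could alter the rate modestly, but it cancels on normalisation provided that the vehicle wells are matched and DMSO is held constant across the series. Residual trifluoroacetate, at a rough estimate of a few equivalents per peptide, would contribute under 0.5 mM. That is too little to shift 25 mM Tris appreciably, and two HPLC purifications should have removed most deprotection scavengers.

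The peptide itself could also aggregate, sequester enzyme or dim the fluorescence. An effect of about 10% would be noticeable against such weak inhibition. However, Tween-20 and carrier protein suppress aggregation-based inhibition and adsorption, dithiothreitol protects the catalytic cysteine, and an unlabelled peptide does not absorb at rhodamine wavelengths. The large molar excess over enzyme is simply what weak binding requires, and it gives no reason in itself to expect an artefact.

The series should consequently show essentially 100% activity at 0.1 and 1 µM, about 97% at 10 µM, 91% at 30 µM and 75% at 100 µM. The curve will look flat over most of the range, with a modest decline at the highest concentrations. It will not reach half inhibition, so the result should be reported as about 25% inhibition at 100 µM, with an IC50 above 100 µM.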